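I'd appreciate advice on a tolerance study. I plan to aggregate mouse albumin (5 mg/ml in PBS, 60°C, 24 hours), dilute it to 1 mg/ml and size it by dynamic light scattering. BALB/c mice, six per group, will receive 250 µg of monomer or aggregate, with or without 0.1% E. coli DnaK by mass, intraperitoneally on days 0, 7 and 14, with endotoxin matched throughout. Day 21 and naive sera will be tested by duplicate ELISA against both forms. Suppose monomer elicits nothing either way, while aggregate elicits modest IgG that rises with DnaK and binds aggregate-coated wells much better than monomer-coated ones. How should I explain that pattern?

My first thought is that a day at 60°C probably partly unfolds albumin as well as aggregating it. That could create new epitopes, so I can't attribute the immunogenicity to size alone. It is tempting to read the ELISA preference as proof of such epitopes, but I need to count what else is in the well.

Mouse serum contains roughly 30 mg/ml albumin. At a 1:100 dilution, 100 µl brings about 30 µg of soluble native albumin, against roughly 0.1 to 0.5 µg on the plastic. That is around a hundredfold excess, at about 5 µM, enough to occupy even fairly weak antibodies. In the mouse, the concentration is a hundred times higher, so antibodies to native albumin would already be bound and possibly cleared. Antibodies favouring altered or densely repeated epitopes would remain available. I would therefore expect aggregate preference whether or not native-reactive antibodies were induced.

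Could the increase simply be anti-DnaK antibody? Each dose contains 250 ng, which can be immunogenic, but this matters only if the coating contains DnaK, so I would use DnaK-free coatings.

I would conclude that heated aggregates elicit IgG and DnaK enhances it, plausibly through adjuvant activity or foreign T-cell help. However, endogenous albumin masks native reactivity, so neither the preference nor the negative monomer groups establish intact tolerance to native albumin. I would purify IgG with acid dissociation, separate it from albumin before neutralizing, and repeat the ELISA with native and aggregated competitors. Because antibody cleared in vivo cannot be recovered, I would also run a B-cell ELISpot on washed splenocytes against both forms.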